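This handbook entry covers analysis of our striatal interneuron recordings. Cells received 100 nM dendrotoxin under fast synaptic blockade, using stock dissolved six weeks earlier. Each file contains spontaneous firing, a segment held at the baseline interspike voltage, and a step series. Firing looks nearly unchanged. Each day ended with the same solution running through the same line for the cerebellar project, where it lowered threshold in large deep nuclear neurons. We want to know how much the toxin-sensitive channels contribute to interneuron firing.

An unchanged recording is suspect when it comes from unverified dendrotoxin older than roughly four weeks, because even correctly frozen solutions may weaken. Here, the daily cerebellar response shows that active toxin reached the chamber. That outweighs an age guideline based on limited evidence. Proceed with the ordinary paired analysis, without replacing the stock or repeating the recordings.

1. Apply the usual recording quality criteria and state the smallest meaningful change before calculating differences. Real threshold effects can be as small as 1.5 to 4 mV, so a margin of 5 mV would be too generous.
2. Count spontaneous spikes in the segments without injected current, because holding current would itself alter the rate.
3. Take waveforms from the segments held at baseline interspike voltage. These allow a fair comparison, since extra sodium channel inactivation from depolarization could obscure a lower threshold.
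4. Build a peak-aligned average of at least 50 spikes for each condition, and mark threshold where dV/dt reaches 10 V/s. Averaging reduces noise, and a fixed criterion keeps conditions comparable.
5. Find the highest sustained rate across the increasing one-second steps, using the last 200 ms of each. Driven firing can change differently from spontaneous firing.
6. Plot every cell's paired values, including spike width and the interspike voltage without injected current. Shifts in opposite directions can vanish in a mean.
7. Subtract baseline from toxin values and calculate the 95 percent confidence interval for each mean difference, accounting for cells from the same animal. The interval shows how large an effect remains plausible.

If the intervals exclude meaningful changes, report that dendrotoxin-sensitive channels contribute little to somatic firing under these conditions. If they are too wide, more cells will help, because the remaining problem is precision. Include the stock age and cerebellar responses in the methods.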